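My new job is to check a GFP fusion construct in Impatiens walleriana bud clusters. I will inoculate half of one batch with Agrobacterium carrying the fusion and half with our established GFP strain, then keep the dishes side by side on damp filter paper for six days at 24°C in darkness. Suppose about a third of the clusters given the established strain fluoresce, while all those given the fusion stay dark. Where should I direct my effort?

A cluster fluoresces when the bacteria deliver the gene and its cells make working GFP. A dark dish can therefore reflect the construct, the bacterial culture, the tissue or the conditions they shared.

With these impatiens clusters, timing would be my first suspect if co-culture had lasted just one or two days. That gives no expression even with a good construct, whereas six or seven days gives it in roughly 30% of explants.

But my dishes will have had six days, and in the case I am imagining, the established strain performs just as it should. The same batch of tissue, on the same kind of paper for the same time, can evidently take up and express a gene. My microscope can evidently detect it too. I have no reason to stretch the schedule.

What differs between the dishes is the new construct and the culture carrying it, so ordinary troubleshooting is right. I'll leave the co-culture as it is, verify the fusion's promoter and reading frame, and check that its bacterial culture is healthy and carries the intended plasmid.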